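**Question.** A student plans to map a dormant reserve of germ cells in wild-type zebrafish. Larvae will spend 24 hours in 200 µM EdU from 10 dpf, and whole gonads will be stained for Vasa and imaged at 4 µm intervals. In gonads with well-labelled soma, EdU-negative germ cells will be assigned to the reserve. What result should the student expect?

**Model answer.** The plan defines a class by a missing signal, although producing that signal takes more than the activity in question. Such a class collects both the inactive and those that fail the further requirement. In the same way, an enzyme can cut bacterial walls without clearing a band in a wall-filled gel, probably because the crosslinked material stays in place.

Here a cell must incorporate EdU from the bath as well as replicate. Any dividing cell that doesn't will join the supposed reserve, inflating it.

The student may find that every germ cell appears dormant. At 8–13 dpf, germ cells can increase in number without labelling, even with about 70% of the soma positive. Poor incorporation is the likely but unproven reason. Other laboratories' findings are mixed, so this outcome needs checking locally.

The student should count germ cells every two days from 8 to 14 dpf, and stain siblings for Vasa and phospho-histone H3, with tyramide amplification. Scoring nucleus-wide signal can give over half positive at 10 dpf, although this is a relative index and its negatives aren't necessarily dormant either. If counts rise while EdU labels no germ cells, the student should discard the map.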